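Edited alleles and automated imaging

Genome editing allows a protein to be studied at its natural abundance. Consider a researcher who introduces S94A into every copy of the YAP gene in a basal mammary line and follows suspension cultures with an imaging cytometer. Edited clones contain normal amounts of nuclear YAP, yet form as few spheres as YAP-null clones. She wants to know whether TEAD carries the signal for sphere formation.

The decisive experiment removes TEAD while leaving YAP intact. Even as a knock-in, S94A can compromise association with SRF, and it may block sphere formation that TEAD loss would increase. Silence all expressed TEAD paralogs in wild-type and YAP-null cells, alongside non-targeting controls, and confirm reduced CYR61 and ANKRD1. Divide the wild-type-minus-null sphere difference under silencing by the same difference in controls. With healthy cultures and steady baselines, a quotient near zero supports dependence, whereas one or more weighs against it. The edited clones alone implicate only the mutated region.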